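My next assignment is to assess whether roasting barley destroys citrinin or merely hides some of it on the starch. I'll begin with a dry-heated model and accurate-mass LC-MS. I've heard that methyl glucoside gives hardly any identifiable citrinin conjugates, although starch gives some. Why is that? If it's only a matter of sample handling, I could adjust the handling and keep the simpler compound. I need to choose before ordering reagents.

The reason isn't known. Methyl glucoside increases citrinin loss under dry heat while leaving no more than traces of identifiable conjugates, and heated, digested starch gives detectable ones. The difference could lie in the carbohydrate or in the procedure. That leaves me with no known adjustment to rescue the simpler compound, whereas starch works under either explanation. I'll use starch, and I won't read vanished citrinin as either bound or destroyed.

My sample will be 100 mg soluble starch with 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. After evaporating overnight, it gets 60 minutes uncapped at 140 °C. I'll also heat citrinin alone and two portions of plain starch. One portion gets an equal citrinin dose right before digestion, in case conjugates form at that stage.

Digestion takes 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C. I'll transfer 200 µL cooled supernatant into 800 µL acetonitrile, centrifuge for 10 minutes at 15,000 g, bring it to 40% acetonitrile with water, and run it on a reversed-phase column with positive electrospray.

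My targets are m/z 369.1544 and 531.2072, the glucose and disaccharide conjugates minus water and CO₂. Searching for the intact ester alone would miss them. A peak counts if it is within 5 ppm, precedes citrinin, is more than double the plain starch signal, and doesn't appear with citrinin alone.

If the late spike gives similar peaks, I'll first try washing away free citrinin before digesting. If both digests are blank, I'll test detection on 20 µg citrinin dried with 200 µg glucose and heated sealed for 10 minutes at 160 °C. If the peaks come mainly from co-heating, I'll conclude that dry heat can hide some citrinin on starch, and look for 369 in spiked, roasted barley. Today I'll order soluble starch and amylase.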